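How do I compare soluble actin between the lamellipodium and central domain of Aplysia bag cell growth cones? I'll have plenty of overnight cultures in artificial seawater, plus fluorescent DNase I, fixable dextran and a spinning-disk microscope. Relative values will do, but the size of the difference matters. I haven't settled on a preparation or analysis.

Best answer: You want one pool, but brightness adds up everything a probe sticks to, so the pool looks bigger than it is. Electrophysiologists have similar trouble when a slow sodium current, probably from reopening channels, gets counted as a brief resurgent one. They identify it in cells lacking the protein that produces the brief current.

Your unwanted signal comes from filament pointed ends and mitochondria, which DNase I also labels. Surprisingly, though the data are few, it is highest in the organelle-rich center. DNase I/dextran alone will probably undersell the lamellipodium's enrichment.

Prepare two sister groups of about twelve cones. Fix one, dextran-loaded, before permeabilizing, and use it for the ratio. Extract the other alive for 3–5 minutes with 1% Triton X-100 in stabilizing buffer (about 1000 mOsm, with 10 µM each of phalloidin and taxol), then wash and fix. Stain both with 5 µg/mL DNase I, image identically and subtract background. Publish each region's extracted/fixed-first DNase I intensity next to its ratio.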